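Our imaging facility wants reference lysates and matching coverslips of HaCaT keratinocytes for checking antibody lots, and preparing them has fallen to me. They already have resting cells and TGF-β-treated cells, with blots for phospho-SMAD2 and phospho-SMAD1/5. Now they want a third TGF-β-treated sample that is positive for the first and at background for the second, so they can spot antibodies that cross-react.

These two signals arise by linked routes. TGFBR1 phosphorylates SMAD2 directly and also activates ACVR1, which phosphorylates SMAD1/5. Blocking ACVR1 therefore sounds sufficient, yet LDN-193189 at a dose that erases BMP responses leaves some TGF-β-driven phospho-SMAD1/5. Perhaps the blocked receptor still brings its substrate within TGFBR1's reach. That real signal could get a good antibody rejected as cross-reactive.

I'll therefore pair 1 µM LDN-193189 with 0.125–0.25 µM SB-431542, which should restrain TGFBR1 enough to lose the remainder while keeping most phospho-SMAD2.

I can't assume that doses from mammary lines transfer to keratinocytes. Using trusted antibodies, I'll find the peak, likely about an hour in, and titrate SB-431542 there. Alongside, I'll run resting cells and TGF-β with vehicle, either drug, or 10 µM SB-431542. A BMP4 pair will show whether the LDN-193189 is active.

For each normalized band, I'll divide the treated sample's rise above resting by the uninhibited rise. The batch gets the lowest dose scoring near zero for SMAD1/5 and near one for SMAD2.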